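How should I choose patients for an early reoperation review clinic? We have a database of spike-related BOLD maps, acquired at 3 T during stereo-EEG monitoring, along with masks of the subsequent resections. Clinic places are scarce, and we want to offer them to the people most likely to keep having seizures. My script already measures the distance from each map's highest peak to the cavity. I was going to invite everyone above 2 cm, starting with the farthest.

That list would give places to many people likely to do well. Stereo-EEG contacts dim the surrounding BOLD signal, so a successfully removed focus may show up as a secondary cluster while a remote peak ranks first. Ignoring this could make something like a third of your failure predictions wrong.

Threshold positive responses at z > 3.1 and cluster P < 0.01. Taking z1 and z2 as the two strongest cluster peaks, keep maps where 0.0813·z1 + 0.6135·(z1 − z2) > 1. Then have your script intersect every significant cluster with the cavity.

Raise a flag only when none was resected. Return "indeterminate" if only a weaker cluster was removed, however distant the maximum. Do likewise if the maximum lies outside but within 2 cm and its cluster overlaps the cavity. Run every retained map for each patient, since another spike type may reveal an untouched focus.

Unflagged patients still need prioritising on clinical grounds, because even removing the maximum often fails. The evidence is slim and inconsistent between labs, so try the flag on past patients with a year's follow-up before allocating places.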